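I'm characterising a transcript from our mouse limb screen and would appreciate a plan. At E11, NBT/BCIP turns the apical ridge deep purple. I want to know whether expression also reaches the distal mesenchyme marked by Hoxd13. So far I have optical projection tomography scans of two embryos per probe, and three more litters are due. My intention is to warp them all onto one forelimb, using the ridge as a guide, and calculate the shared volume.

Use the new litters to change how you detect your transcript. Deep purple precipitate blocks the autofluorescence that outlines the ridge, so the warp loses its guide just where your gene is expressed. Although landmarks placed under an invisible ridge sound as if they should push signal outward, it actually ends up in the mesenchyme. You could obtain a shared volume with Hoxd13 even if your gene never leaves the ectoderm.

1. Detect the transcript with a peroxidase-linked antibody and fluorescent tyramide amplification. Skip glutaraldehyde in these embryos to limit background.
2. For Hoxd13, scan several development times and choose one that shows the domain while leaving the anatomy complete.
3. Prepare unstained reference embryos of matching stage in 4% paraformaldehyde plus 0.2% glutaraldehyde, which strengthens autofluorescence.
4. Set landmarks on the ridge, at the flank junction and at proportional distances along the axes. Fit a thin-plate spline to the anatomy, compare the result with the reference, and then warp the signal identically.
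5. Collect about four or more embryos per probe and combine them voxel by voxel. Use the median for a cautious boundary. The mean shows more of the extent but favours strongly stained embryos. Neither corrects a displacement they all share.
6. Put ridge-restricted Fgf8 and mesenchymal Fgf10 through the same process. If your overlap is about as deep as theirs, it is unresolved. This control matters because support for the fluorescent approach is limited, and you should expect some overlap to remain.
7. Inspect the unwarped scans, and settle the question on sections, ideally from a limb labelled for both genes. Your transcript may truly occupy both layers, but warping cannot reliably establish that near their boundary.

Keep your present scans for broad outlines, marking overlap next to the ridge as a probable artefact. Avoid comparing absolute intensities between embryos, since chromogenic staining compresses high expression.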